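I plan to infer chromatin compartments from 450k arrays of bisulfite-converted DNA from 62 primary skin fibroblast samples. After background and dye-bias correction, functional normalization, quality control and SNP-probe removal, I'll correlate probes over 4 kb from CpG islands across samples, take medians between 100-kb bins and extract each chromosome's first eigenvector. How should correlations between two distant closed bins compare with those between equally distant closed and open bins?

Two distant closed bins should be more positively correlated than an equally distant closed and open pair. Expect a modest difference for individual pairs that becomes a clear plaid pattern across the chromosome.

Probes more than 4 kb from CpG islands sample open-sea methylation. In closed, late-replicating chromatin, this methylation is maintained less completely and tends to erode across broad domains as cells divide. Fibroblast cultures differ in their replicative histories, so a sample with lower methylation in one closed domain tends to have lower methylation in the others, even many megabases away. Open-sea sites in open chromatin generally stay more highly and stably methylated and share less of that variation, leaving closed-open correlations weaker and often near zero.

With 62 samples, a single probe-pair correlation is noisy, with a standard error of roughly 0.13 near zero. That would matter if you were interpreting individual pairs, but each bin median usually pools several or many of them, and the eigenvector draws on hundreds to thousands of bins. Sampling noise should therefore blur sparsely covered bins and boundaries without hiding the broad pattern.

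The first eigenvector should separate the two compartments. Its sign is arbitrary, so orient it on each chromosome by calling the group with higher average correlation closed, which should also be the gene-poorer group.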